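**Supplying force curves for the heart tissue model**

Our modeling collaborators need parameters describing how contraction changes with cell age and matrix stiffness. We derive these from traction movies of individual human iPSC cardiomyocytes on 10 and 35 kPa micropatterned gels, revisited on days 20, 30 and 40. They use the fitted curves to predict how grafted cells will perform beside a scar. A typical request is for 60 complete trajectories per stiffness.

1. Start selection near day 12 in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate, and **stay in it through day 40**. Going back to glucose raises early force but tends to hasten weakening and death, especially at 35 kPa. The model would wrongly assign all of that to age and stiffness.
2. Seed gels around day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement to aid survival. Withdraw both after 24 hours, then refresh the medium every second day.
3. Register about 180 cells on soft gels, since only around a third will last. Use a pilot to size the larger excess for stiff gels.
4. Verify capture at 1 Hz, because cells on stiff gels often beat faster.
5. Export geometric means of within-cell ratios to day 20, together with retention, so that selective loss is not fitted as maturation.
6. Before releasing parameters, check your line against glucose for the full duration on both gels. The supporting evidence is narrow, and other groups' findings conflict.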